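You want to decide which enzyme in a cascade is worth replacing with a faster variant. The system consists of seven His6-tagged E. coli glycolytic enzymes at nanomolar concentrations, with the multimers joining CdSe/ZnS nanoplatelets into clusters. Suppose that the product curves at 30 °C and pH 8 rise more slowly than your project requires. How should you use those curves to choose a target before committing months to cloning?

**First, rebuild the clusters by adding the enzymes in pathway order.** Premixed enzymes give less flux than enzymes added this way, and reverse addition gives less still. A slow curve may therefore reflect how the clusters were made, and an extra hour of pipetting may recover output that you were about to seek by cloning.

**Prepare a sound baseline.**

1. Measure kinetic constants with the enzymes on particles, and simulate the cascade to set their ratios. Binding speeds up some enzymes, so solution values can mislead. Good ratios can almost double output.
2. Dispense buffer and the full dose of nanoplatelets, initially about 1.25 nM. If you move to 4 nm quantum dots, supply one seventh before each enzyme instead.
3. Introduce the enzymes from first reaction to last, mixing gently and allowing 10 minutes after each.
4. Give all tubes an identical final incubation of 3 hours or more at 4 °C, protected from light.
5. Start the reaction with substrate and cofactors. Read every minute after 3 seconds of mixing, since hard shaking itself depresses flux.
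6. Repeat across several platelet concentrations without changing the enzymes. Excess platelets slow the cascade, and the optimum may shift with enzyme loading.

**Confirm the improvement.** Outcomes are not the same in every laboratory. Compare forward, reverse, premixed and portioned-particle assemblies, using three separate preparations of each and equal amounts and incubation times. Include enzymes without particles. Retain the simpler premix if no ordered version leads it by more than the spread among preparations.

**Return to the choice of target.** Use the simulation to identify the step most likely to limit the rebuilt cascade, and see whether supplying more of that enzyme raises flux under the same assembly procedure. Commit to cloning only for a step that still holds output below your requirement.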